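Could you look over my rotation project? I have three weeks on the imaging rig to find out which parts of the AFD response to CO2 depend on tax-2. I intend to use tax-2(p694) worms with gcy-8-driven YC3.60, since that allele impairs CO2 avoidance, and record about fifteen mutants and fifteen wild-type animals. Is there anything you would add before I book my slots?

Add the null, tax-2(ot25), with the same sensor, and judge requirement from it. The late rise gets bigger in p694, a promoter allele that probably retains some function, yet it is missing from null recordings. Your present design would suggest that tax-2 is dispensable for it.

Measure the dip, rise and removal spike individually, each against its own baseline. Expect faint nulls, since the sensor's promoter needs tax-2. Book time for wild type dimmed to their signal at the same exposure, and report a lost rise only if those controls keep theirs.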